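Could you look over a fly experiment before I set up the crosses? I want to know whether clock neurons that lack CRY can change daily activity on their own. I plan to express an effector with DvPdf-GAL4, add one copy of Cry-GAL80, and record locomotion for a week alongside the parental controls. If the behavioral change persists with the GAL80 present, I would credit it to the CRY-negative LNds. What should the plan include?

A phenotype in such flies can come from any cell in which GAL4 remains active, and that set differs from what the promoter names suggest. One copy of Cry-GAL80 shuts off DvPdf-GAL4 in the fifth s-LNv and the CRY-positive LNd. It leaves the driver active in the PDF-positive s-LNvs, even though they are regarded as CRY-positive. A persisting change could therefore come from them.

1. Cross UAS-mCD8::GFP into your exact genotype, and prepare a driver control without GAL80.
2. Stain both for GFP and PDF, and image them with identical, non-saturating settings.
3. Score cell bodies and dorsal projections. Check the CRY-negative LNds too, since their continued expression is less certain.
4. To exclude the PDF cells, first try adding Pdf-GAL80, which works on this driver by itself. Image that combination before repeating the behavior.

Residual GFP does not prove that your effector works in the s-LNvs, but it keeps them among the candidates. Credit the CRY-negative LNds only if they remain labeled and the phenotype persists once the PDF cells are clear.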